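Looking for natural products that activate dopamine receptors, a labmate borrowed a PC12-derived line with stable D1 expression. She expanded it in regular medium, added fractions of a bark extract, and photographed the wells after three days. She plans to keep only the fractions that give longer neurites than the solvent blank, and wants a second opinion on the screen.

Outgrowth here has two likely sources: the fractions and dopamine from the cells themselves. The second persists in stable lines, raises the blank and can bury real hits.

She should rescreen cells propagated and plated with the antagonist haloperidol (10 µM). After overnight attachment, she should rinse it out thoroughly and apply fractions or solvent in 10 µM reserpine, which keeps dopamine depleted throughout. Hits are then judged by length per cell above the reserpine blank. These doses are starting points, so she should confirm that 10 µM SKF81297 restores growth.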